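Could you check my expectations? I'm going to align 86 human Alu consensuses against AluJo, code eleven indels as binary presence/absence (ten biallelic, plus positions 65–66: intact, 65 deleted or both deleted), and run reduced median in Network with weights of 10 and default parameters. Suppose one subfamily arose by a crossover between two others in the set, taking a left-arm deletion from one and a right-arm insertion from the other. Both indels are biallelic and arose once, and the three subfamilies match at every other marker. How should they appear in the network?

The obvious expectation is a loop. If I write the left-arm deletion first and the right-arm insertion second, with 0 for the AluJo state, one parent is 10, the other is 01 and the recombinant is 11. Their common ancestor is 00. That gives all four combinations, which no tree can accommodate if each indel arose once, so the network should draw a square. The 00 corner will be a sampled subfamily if one has that haplotype, or otherwise an inferred median node leading towards AluJo.

What could undo that? I'd wonder about positions 65–66, because turning three states into binary characters means choosing between consecutive and independent deletions, and that can alter the connections between subfamilies with different states. To change the relationship among these three, though, the marker would have to differ among them, and it doesn't. Under either coding they receive identical values, adding no distance between them. The choice could rearrange links elsewhere, including the route back to AluJo, but it can't pull these three apart.

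Would the reduction step remove a side? It resolves conflicts when there is enough support for treating one character as having changed twice. Here a single indel of weight 10 opposes another of weight 10, so the weights favour neither, and I'd expect the square to survive at the default threshold.

So the straightforward expectation holds. You should see a four-sided reticulation with the two parents at opposite corners and the recombinant opposite the ancestral node, one step from each parent. One pair of parallel edges represents the deletion, and the other pair represents the insertion.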